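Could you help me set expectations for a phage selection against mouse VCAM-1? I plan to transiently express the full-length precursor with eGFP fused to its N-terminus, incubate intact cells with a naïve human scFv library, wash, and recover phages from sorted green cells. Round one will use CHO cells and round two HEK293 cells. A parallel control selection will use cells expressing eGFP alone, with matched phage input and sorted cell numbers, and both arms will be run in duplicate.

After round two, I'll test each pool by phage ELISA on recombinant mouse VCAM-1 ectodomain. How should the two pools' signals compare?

Let's draw the construct from its N-terminus: eGFP, then the signal peptide, the ectodomain, the transmembrane helix and a short tail. VCAM-1 is a type I membrane protein, and it relies on that signal peptide emerging first from the ribosome to direct it into the ER. Here we have put about 240 residues of eGFP ahead of it.

Could the buried signal still work? Internal signals sometimes do, so some surface protein isn't excluded. But we need enough folded ectodomain outside the cell to enrich rare binders from a naïve library against thousands of other surface proteins, in only two rounds. Most of this fusion is likely to remain cytosolic, insert incorrectly or be degraded, so I doubt we would reach that level.

Would the sort warn us? It wouldn't, because eGFP folds and fluoresces in the cytosol. We would collect green cells whose surfaces look much like those of the eGFP controls. Switching from CHO to HEK293 reduces binders to host-specific antigens, but both lines face the same targeting problem.

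We should therefore expect both pools to give similar, near-background signals on VCAM-1 ectodomain, in both duplicates. That would say little about whether the library contains binders. Before selecting, we should move eGFP to the cytoplasmic C-terminus, or insert it after the signal peptide cleavage site, and confirm that intact, unpermeabilised green cells stain with an antibody to the mouse VCAM-1 ectodomain. With surface display established, the VCAM-1 pool has a reasonable chance of exceeding the control, though it may need a third round.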